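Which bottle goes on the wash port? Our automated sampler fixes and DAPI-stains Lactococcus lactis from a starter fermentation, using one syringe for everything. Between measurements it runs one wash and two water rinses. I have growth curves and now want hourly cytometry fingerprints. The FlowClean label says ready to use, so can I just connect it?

Dilute it to 1% first: 1 mL FlowClean plus 99 mL ultrapure water. Wash the whole sample path after each measurement and keep both rinses. Neat and even 10% cleaner can alter DAPI fingerprints, probably through residue, which could look like a change in your fermentation. Full strength is hardly better than water at clearing cells anyway. Even at 1%, plan on roughly 1–4% carryover, well above 0.1%. Support for this dilution is limited, so run water blanks after your culture and compare its fingerprints with hand-stained aliquots.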